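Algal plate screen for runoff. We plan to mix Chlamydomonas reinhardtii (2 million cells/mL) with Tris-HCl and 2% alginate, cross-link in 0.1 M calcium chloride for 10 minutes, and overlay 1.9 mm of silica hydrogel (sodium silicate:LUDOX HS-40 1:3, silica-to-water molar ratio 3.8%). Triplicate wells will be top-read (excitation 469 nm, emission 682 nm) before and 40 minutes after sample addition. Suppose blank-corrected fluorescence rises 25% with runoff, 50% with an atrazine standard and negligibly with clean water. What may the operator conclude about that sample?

Let's imagine we reported herbicide activity and turned out to be wrong, although both controls behaved. Atrazine blocks electron transfer out of photosystem II, so more absorbed light returns as fluorescence. Its 50% rise tells us that the cells survived encapsulation and that enough inhibitor crosses the gel in 40 minutes. Clean water tells us that adding liquid and waiting does little. Neither sees what else arrives with the runoff.

Could the runoff supply the light itself? Native algae would fluoresce at 682 nm, and a plain gel blank wouldn't remove that. But our suspension holds roughly a few milligrams of chlorophyll per litre, while ordinary runoff holds micrograms to tens of micrograms. At comparable volumes, we'd need something like a visible bloom to add 25%. Dissolved humic colour emits weakly there and absorbs blue excitation, so it would more likely shrink the rise.

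Could salt or pH be stressing the cells? That would probably take distinctly saline, acidic or alkaline water, because the gel dilutes and partly buffers what enters. It is unlikely for ordinary field runoff. Conductivity and pH readings, plus a runoff well over cell-free gel, would cover an unusual-looking sample.

So we can call this a presumptive positive for photosystem II inhibition, consistent with a herbicide such as atrazine or diuron, and giving half the standard's response under these conditions. We can't name the compound, since many share that target. Nor can we infer half the standard's concentration, since the response saturates and potencies differ. The operator should flag the sample, using a dilution series against an atrazine curve if equivalents are needed, and LC-MS for identity.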